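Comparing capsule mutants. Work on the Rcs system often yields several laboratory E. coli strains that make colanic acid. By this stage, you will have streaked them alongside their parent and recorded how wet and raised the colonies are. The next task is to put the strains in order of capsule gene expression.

Most people would first sort the colonies by sliminess, but this can track shedding and underrate strong expressers whose capsule stays anchored.

1. Record appearance without assigning ranks, because plates cannot establish the order in either direction.
2. Grow broth cultures under the plate conditions and test pelleting at 3,300 × g for 10 minutes. Retain cloudy supernatants, since they may hold the encapsulated cells.
3. Rank by *wza* RT-qPCR, normalized to 16S rRNA and then the parent, because this measures expression directly. Include exponential and stationary samples, as rankings can shift.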